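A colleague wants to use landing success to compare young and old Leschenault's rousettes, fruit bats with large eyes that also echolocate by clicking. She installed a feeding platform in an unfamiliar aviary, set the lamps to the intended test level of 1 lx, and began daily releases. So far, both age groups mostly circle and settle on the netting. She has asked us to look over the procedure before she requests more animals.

Turn the lights up for initial training before requesting any more bats. An animal that could fly to a known platform at 1 lx may be unable to learn its position at 1 lx, so the present failures may say little about age. Egyptian fruit bats appear to have this difficulty, probably because sight reaches farther than sonar and helps them memorize a room. The evidence is limited, and applying it to this visual relative is a guess that needs checking.

Leave the platform where it is, provide about 28 lx, and let the bats find the food freely. Then vary the release point, with three minutes of rest after landings, until each bat succeeds on 80% of flights two days running. Return to 1 lx with the aviary unchanged and require the same standard again before comparing ages. Log how long each stage takes and any bats that never pass, since qualification could itself depend on age.

If the bats also fail under bright lamps, examine the reward and the platform.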